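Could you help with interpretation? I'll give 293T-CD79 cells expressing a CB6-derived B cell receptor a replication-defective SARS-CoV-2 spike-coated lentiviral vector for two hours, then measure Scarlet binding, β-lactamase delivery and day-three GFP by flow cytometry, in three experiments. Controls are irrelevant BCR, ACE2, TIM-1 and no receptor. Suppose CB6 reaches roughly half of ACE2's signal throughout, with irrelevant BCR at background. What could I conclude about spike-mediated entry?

Your three readouts follow successive steps: Scarlet reports particle capture, β-lactamase reports delivery to the cytoplasm, and day-three GFP reports transduction. Particles merely stuck to the surface or held in endosomes would not explain the last two, and the irrelevant BCR ties the effect to antigen recognition.

One concern is that lentivirus buds from the plasma membrane, whereas coronavirus buds internally, so spike density, processing and envelope lipids can differ. To overturn your reading, those differences would have to create the CB6 route, beyond just changing its efficiency. That seems unlikely. CB6 recognises the ACE2-binding surface of the receptor-binding domain, which both kinds of particle display, and spike supplies the fusion machinery in both. Your ACE2 comparison uses the same particles, and lipid-driven uptake would not distinguish CB6 from the irrelevant BCR. The exact ratio could shift with authentic virus, but the basic inference holds.

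The other question is whether CB6 simply tethers particles for the small amount of endogenous ACE2 in 293T cells. That trace would have to support half the entry seen with added ACE2, while CB6 competes for the same site on spike, so I doubt it dominates. TIM-1 helps here: good binding with little delivery would show that attachment alone is insufficient. An ACE2 knockout would be needed only to claim strict ACE2 independence.

You could conclude that the CB6 BCR acts as an antigen-specific entry receptor for spike-coated particles in these cells, supporting binding, fusion and transduction at roughly half the ACE2 level. The similar ratios suggest no major extra block after binding, provided the assays are not saturated. This is good evidence for BCR-supported, spike-mediated entry, although it does not establish per-receptor efficiency or productive SARS-CoV-2 infection of real B cells.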